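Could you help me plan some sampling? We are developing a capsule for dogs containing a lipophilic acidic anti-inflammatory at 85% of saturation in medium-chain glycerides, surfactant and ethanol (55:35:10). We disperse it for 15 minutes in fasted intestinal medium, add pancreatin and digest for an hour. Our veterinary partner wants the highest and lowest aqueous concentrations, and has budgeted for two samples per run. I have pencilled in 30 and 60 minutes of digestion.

Move both samples. Take the high one just before adding pancreatin and the low one about 5 minutes afterwards.

Before digestion, the fine droplets stay in the supernatant, so their drug counts as aqueous and the concentration can approach the total. Early digestion can drive much of that drug into a dense oil and precipitate, from which it partly returns. Your proposed times could both fall during the recovery and miss both extremes.

This timing rests on evidence from one acid and its salts. If you can afford one pilot, sample during dispersion and at 5, 10, 15, 30 and 60 minutes, then use its minimum as your low point.

Inhibit lipase immediately in digestion samples. Centrifuge all samples identically, for example at 9,800 g and 37 °C for 15 minutes, and avoid the oil just above the pellet. Assay uncentrifuged material too, and calculate 100 × aqueous concentration / total concentration, correcting for enzyme and titrant dilution. Expect the first sample near the total and the second well below it. Otherwise, revisit the time course.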